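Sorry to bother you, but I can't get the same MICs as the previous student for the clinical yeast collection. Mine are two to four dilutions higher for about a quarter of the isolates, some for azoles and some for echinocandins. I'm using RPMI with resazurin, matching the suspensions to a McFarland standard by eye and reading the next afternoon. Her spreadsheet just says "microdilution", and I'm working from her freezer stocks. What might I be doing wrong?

My best bet is that you are reading the endpoint differently, which needn't mean you're doing anything wrong. Standard azole and echinocandin MICs are read at about 50% growth inhibition, but residual growth can still turn resazurin pink. If she read turbidity and you read the first fully blue well, trailing isolates will look much more resistant.

The other likely contributors are these:

- Your inoculum may be heavy. Adjust to 0.5 McFarland with a photometer and confirm by plating. CLSI uses 500 to 2,500 CFU/mL in the well and EUCAST about a hundred times more, so ask which she followed.
- Late reading exaggerates trailing, so fix it at 24 hours at 35°C.
- Your medium or drugs may differ. Use MOPS-buffered RPMI at pH 7.0, check the glucose (0.2% for CLSI, 2% for EUCAST) and make fresh drug stocks.
- Freezer stocks can be mixed, so streak the discrepant ones on chromogenic agar.

Run six discrepant isolates with and without dye, alongside C. parapsilosis ATCC 22019 and C. krusei ATCC 6258. If the dye-free 50% readings match hers, you have your explanation. High QC results point to drugs, medium or inoculum. If QC passes and differences persist, confirm the species and retest the whole collection by one documented method. Differences within two dilutions normally count as agreement anyway.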